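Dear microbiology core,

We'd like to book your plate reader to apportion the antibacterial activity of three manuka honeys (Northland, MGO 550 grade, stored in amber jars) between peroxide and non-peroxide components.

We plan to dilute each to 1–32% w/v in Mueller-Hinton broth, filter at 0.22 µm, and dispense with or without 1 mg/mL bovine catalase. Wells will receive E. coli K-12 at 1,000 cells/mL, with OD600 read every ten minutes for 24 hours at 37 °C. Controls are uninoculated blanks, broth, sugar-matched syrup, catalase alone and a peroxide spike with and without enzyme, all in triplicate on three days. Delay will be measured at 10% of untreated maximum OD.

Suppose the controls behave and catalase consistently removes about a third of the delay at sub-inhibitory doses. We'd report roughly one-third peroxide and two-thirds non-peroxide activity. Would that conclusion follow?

Let's start with what catalase subtraction assumes. It works best in ordinary honeys, where dilution activates glucose oxidase and the resulting peroxide does much of the killing. High-grade manuka is different, because its methylglyoxal can damage that enzyme, and it often accumulates little peroxide. A one-third rescue therefore makes us ask where the peroxide came from.

Could catalase simply be soaking up methylglyoxal? At 5% honey we have roughly 0.4 mM, and the enzyme offers roughly 1 mM of lysine and arginine residues. However, the broth already supplies considerably more of those amino acids, so this is probably minor. Failed catalase is largely covered by the spike control, and osmotic effects by the syrup, provided we subtract its delay.

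The harder problem is that autoclaved broth can contain and generate peroxide, and 1,000 cells per mL have little collective capacity to clear it. Healthy cells may cope, so the catalase-only control looks normal. Cells whose glutathione is tied up detoxifying methylglyoxal may not cope. Catalase could then shorten their delay even if the honey's glucose oxidase contributed nothing. None of the listed controls combines methylglyoxal stress with that background.

Even if the peroxide does come from the honey, delay is not an additive measure. It combines initial killing, detoxification time and slower growth, and two interacting stresses have no unique shares. Removing methylglyoxal instead might abolish nearly all the delay, leaving us with fractions that sum to more than one.

I am fairly confident that the proposed split risks misleading readers, though less sure which mechanism would explain the rescue. We should make two changes. First, add syrup containing matched methylglyoxal, with and without catalase, since a similar rescue there would show that honey-derived peroxide is not needed to explain the result. Second, report that catalase shortened the delay by about a third at these doses and this inoculum, without converting that into shares of the honey's activity.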